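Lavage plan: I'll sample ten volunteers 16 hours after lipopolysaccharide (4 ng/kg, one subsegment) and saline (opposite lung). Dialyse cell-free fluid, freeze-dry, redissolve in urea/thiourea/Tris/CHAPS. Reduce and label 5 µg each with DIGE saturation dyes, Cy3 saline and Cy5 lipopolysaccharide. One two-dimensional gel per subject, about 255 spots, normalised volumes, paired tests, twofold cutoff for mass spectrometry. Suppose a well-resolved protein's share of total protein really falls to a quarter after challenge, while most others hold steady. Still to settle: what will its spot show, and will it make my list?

Because you label equal protein masses and normalise the spot volumes, each spot reports approximately its share of the sample, which is the quantity you have specified. Plasma leakage after lipopolysaccharide could distort normalisation if it transformed the overall pattern, but with most proteins holding their shares, you have a stable baseline.

The fixed dye assignment deserves a thought, since Cy5 always accompanies challenge and any dye preference would repeat in all ten gels. However, the saturation dyes are closely matched maleimides, used to label reduced cysteines essentially to completion. That leaves little room for differences in labelling efficiency, and normalisation removes any overall difference in brightness or detector gain. To hide your fourfold fall, this particular protein would need a residual twofold bias in favour of Cy5. Modest spot-specific biases occur, but one that large is unlikely. As a rough illustration, a 20% bias either way would give ratios of 0.20 to 0.30, both well beyond your cutoff. A dye swap would be more useful for borderline hits than for this one.

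The other question is whether the spot can be measured. A protein without cysteine would be invisible, and a very faint one could fall into the background. Most proteins contain cysteine, though, and a well-resolved spot with reasonable signal should remain measurable at a quarter of its intensity. Its cysteine count is the same in both lungs and cancels in the ratio.

You should see the spot with a normalised Cy5/Cy3 ratio near 0.25, or about −2 on a log2 scale. With ten paired gels and ordinary variability, it should pass both the paired test and the twofold cutoff and make your list as a decreased protein. Identify it from a more heavily loaded preparative gel containing plenty of saline-side material, and report it as a fall in relative abundance.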